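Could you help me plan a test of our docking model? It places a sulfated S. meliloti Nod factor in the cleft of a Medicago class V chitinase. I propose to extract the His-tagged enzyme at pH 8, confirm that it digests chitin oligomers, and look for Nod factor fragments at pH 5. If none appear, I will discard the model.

That workflow can miss real cleavage despite good oligomer digestion, with low assay pH, damage during preparation and sluggish turnover all plausible explanations. Purify half your pellet as proposed and half at pH 7.5. Give the second eluate one volume of glycerol immediately, bring it to pH 7.0 and use it fresh. Incubate matched amounts of each for 12 hours at both pH 5 and pH 7, including empty-vector and oligomer controls. Count a negative against the model only after also testing additional enzyme, other Nod factors and the known hydrolase MtNFH1.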